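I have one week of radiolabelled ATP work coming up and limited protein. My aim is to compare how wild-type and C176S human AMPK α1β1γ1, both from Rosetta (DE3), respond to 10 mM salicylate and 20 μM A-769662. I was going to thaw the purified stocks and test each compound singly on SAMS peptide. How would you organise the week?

Spend the first days on phosphorylation. Your mutant should have no detectable pSer108 on β1, whereas wild-type typically has around 60%, a rough contrast drawn from separate preparations and measurements. Since that phosphate stabilises the pocket both compounds use, your single-compound tests would make functional C176S look broken.

On Monday, blot both stocks for pSer108, pThr172 and total β, alongside CaMKK2-treated wild-type. Also give a little untreated mutant A-769662 together with AMP, and expect synergistic activation.

On Tuesday, try bringing the stocks level with CaMKK2 and unlabelled MgATP. Treat both, and take time points until neither pThr172 nor pSer108 rises further. Send samples for mass spectrometry if you can, because an antibody might recognise the mutant differently.

Once the levels agree, use the remaining days to assay each compound against vehicle on the treated proteins. Keep the mutant even if Monday's stock seems sluggish, and commit most of your protein to this matched comparison.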